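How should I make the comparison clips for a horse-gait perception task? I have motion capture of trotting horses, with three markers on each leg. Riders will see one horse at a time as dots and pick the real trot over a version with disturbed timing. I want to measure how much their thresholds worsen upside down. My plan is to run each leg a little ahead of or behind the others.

Add a condition that puts the markers within each leg out of step. With pairs of human fighters shown as short-lived dots, sliding intact limbs in time produces about the same threshold either way up, whereas desynchronizing a limb's joints produces thresholds about twice as high upside down. Your plan alone could therefore return no cost even in riders who would show one with another stimulus.

That difference between schemes isn't established for single trotting horses, so check it in your own displays. Pick three legs at random and draw three time offsets. For your planned version, each leg takes one offset. For the added version, each leg receives all three, randomly assigned to its markers. Show the same legs in the unaltered alternative, and turn both alternatives over on inverted trials.

Interleave the versions, adjusting the spread of offsets to estimate 75 percent correct in each orientation. Then divide each rider's inverted threshold by their upright threshold. A reliably higher ratio for the added version tells you the choice matters for horses too, in which case make it your main measure.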